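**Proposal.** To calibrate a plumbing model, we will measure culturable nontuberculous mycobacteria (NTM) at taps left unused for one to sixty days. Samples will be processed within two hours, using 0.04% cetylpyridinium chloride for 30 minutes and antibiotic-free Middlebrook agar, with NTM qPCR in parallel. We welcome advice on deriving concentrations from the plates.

**Review.** Changes during storage would be the customary objection, but two-hour processing answers it. The harder issue is that the target is recognised only by a property that others share, so they can be booked under its name. Sugar-chain engineers overestimate yields when they judge conversion by a probe's failure to bind, because side products don't bind either.

Here the shared property is surviving decontamination. Competitors may build up with idle time, making the fitted NTM increase too steep.

This method can yield at least 75% NTM from clean taps but under 10% from stagnant, high-background ones, and rising qPCR cannot establish which you have. Include heterotrophic counts at every time point, distrusting selectivity at thousands of CFU/mL. Identify a random 10% or more of colonies by MALDI-TOF, and multiply each count by that sample's NTM fraction. Never carry an early fraction forward to later samples.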